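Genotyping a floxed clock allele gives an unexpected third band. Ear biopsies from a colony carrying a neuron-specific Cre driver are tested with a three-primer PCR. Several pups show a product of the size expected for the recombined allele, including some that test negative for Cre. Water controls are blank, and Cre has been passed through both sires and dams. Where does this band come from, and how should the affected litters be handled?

The band almost certainly comes from germline recombination in a Cre-carrying parent or earlier ancestor. Many neuronal drivers are active in the testis or ovary, and the deleted allele is then inherited independently of Cre. Cre deposited in the oocyte can also recombine the allele in Cre-negative embryos. In Cre-positive pups, a faint band may simply reflect recombination in ear tissue.

Rebiopsy the pups and parents, repeat the Cre assay, and run separate reactions for the wild-type, floxed and deleted alleles. An inherited deletion gives a strong band and replaces one parental allele, whereas all three alleles in one mouse indicate mosaicism or sample carryover. Crossing to a wild type settles whether it transmits.

Exclude deletion carriers from breeding and from the standard experimental groups, since they are heterozygous null throughout the body. Littermates with the intended genotypes are usable. Retest stored DNA from earlier cohorts too, because a two-primer assay can call flox/null mice flox/flox.

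Check the pedigrees to see which parental sex produces new deletions, and pass Cre only through the other, mated to verified Cre-negative flox/flox partners. Keep testing every litter for the deletion. If both sexes leak heavily, switch to another driver, an inducible Cre or viral delivery.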